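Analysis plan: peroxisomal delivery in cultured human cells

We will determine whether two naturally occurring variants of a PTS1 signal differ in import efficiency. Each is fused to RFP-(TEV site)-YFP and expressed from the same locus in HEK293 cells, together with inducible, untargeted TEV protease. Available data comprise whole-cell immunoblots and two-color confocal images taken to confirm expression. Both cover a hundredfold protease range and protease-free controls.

Cleaved bands arise whenever protease cuts reporter, in whichever compartment. Because peroxisomes accept folded complexes, substrate-bound TEV may be carried inside and generate the same bands there. Immunoblots could therefore make very different variants look alike. The primary outcome will instead be RFP location, since only cleavage preceding import leaves that fragment outside.

We will verify matched reporter expression, punctate YFP in all conditions, and punctate RFP in protease-free cells. Variants will be compared at a single protease level giving quantifiable RFP in both compartments. Using YFP masks and background-subtracted images, we will compute B as peroxisomal divided by cytosolic mean RFP intensity. Variants will be ranked by the approximate fraction imported uncut, f = Bv/(Bv + 1 − v). The peroxisomal fraction of cell volume, v, will be estimated for these cells.

Support for this approach comes from budding yeast, and protease co-import remains an inference. We will therefore check the ranking by tagging an enzyme whose substrate enters peroxisomes poorly and measuring its sequestration. Unless protease exclusion is established, equal cleavage will be reported as inconclusive.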